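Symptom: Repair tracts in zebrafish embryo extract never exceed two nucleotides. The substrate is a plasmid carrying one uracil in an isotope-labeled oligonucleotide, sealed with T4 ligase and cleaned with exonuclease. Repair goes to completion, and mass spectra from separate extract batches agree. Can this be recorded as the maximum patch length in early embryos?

Not yet. Ligation leaves plasmids relaxed, which can hide long patches despite the extract's topoisomerases. In frog egg extract, negative supercoiling can make them the majority. That evidence is thin and may not transfer to fish, so check directly. Incubate half your substrate with DNA gyrase and ATP for about three hours at 37°C, and mock-treat the remainder. Phenol-extract and precipitate both, confirm supercoiling on an intercalator-free gel, and assay them together. Before claiming a maximum, also try a GC-poor downstream sequence and label the 5′ flank separately to detect upstream replacement.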